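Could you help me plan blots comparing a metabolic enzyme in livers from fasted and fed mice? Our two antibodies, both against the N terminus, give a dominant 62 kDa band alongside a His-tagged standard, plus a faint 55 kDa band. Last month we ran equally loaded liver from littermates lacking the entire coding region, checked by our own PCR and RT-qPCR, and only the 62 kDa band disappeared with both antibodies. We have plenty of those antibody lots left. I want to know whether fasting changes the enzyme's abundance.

A rushed experiment would most likely get the size of the change wrong, by saturating that dominant band or normalising to a housekeeping protein that responds to fasting. Put your effort there.

Band identity would be a concern if you had only the antibody agreement and the standard. Antibodies to one region can share a prominent cross-reaction, and a tag can retard a standard enough to line up with it, while the true protein runs faintly below. However, your verified deletion removed the 62 kDa band in the same tissue with the same antibodies. That settles the choice, so you can skip new antibodies and untagged constructs and run an ordinary quantitative blot.

1. Assign mice of matched age and sex randomly to the two groups. Collect the same lobe at the same time of day, and freeze it promptly.

2. Prepare lysates as you did last month, with protease inhibitors, and measure their protein concentrations.

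3. Run a dilution series of pooled lysate with the cleaner of your two antibodies. Choose a load and exposure in the middle of the linear range, leaving room for a change in either direction.

4. Put both groups on every gel, along with a pooled reference. Include leftover deletion lysate as a negative control if you have it.

5. Stain and image total protein after transfer, then probe with your existing antibody lot.

6. Measure the 62 kDa band and subtract local background. Leave out the 55 kDa band, which persisted without the gene and is probably nonspecific.

7. Divide each signal by its lane's total protein, then by the corresponding value for that gel's pooled reference.

8. Average technical repeats so that each mouse contributes one value. Report the ratio of fasted to fed abundance with a confidence interval.

Show last month's uncropped blot with the results, so that readers can see how the band was identified.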